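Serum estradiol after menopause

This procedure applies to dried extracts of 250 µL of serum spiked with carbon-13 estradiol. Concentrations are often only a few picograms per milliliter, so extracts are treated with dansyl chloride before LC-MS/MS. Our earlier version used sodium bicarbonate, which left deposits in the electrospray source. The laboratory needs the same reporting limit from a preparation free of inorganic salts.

Dansyl chloride is a sulfonyl chloride, which makes the choice of organic base important. DMAP suits the aryl fluoride MPDNP-F but sacrifices about a third of the product here.

1. Add dansyl chloride and quinuclidine free base in acetonitrile, because this base should preserve the buffer's yield. Include enough to neutralize the HCl formed.
2. Heat at 60 °C for 15 minutes initially. During setup, vary base level and time in replicate spiked extracts to locate the signal plateau.
3. Prepare a carbonate reference containing equal estradiol, and desalt both sets alike. A plateau can occur at poor conversion, and the support for quinuclidine comes from one laboratory.
4. Calculate 100 × (quinuclidine product area)/(carbonate product area), aiming near 100%. Use raw areas, because the internal standard shares any loss.
5. Infuse dansyl estradiol after the column during a reaction blank, because suppression can mimic low yield.
6. Send early-eluting base to waste to protect the source, and verify the reporting limit in serum, since matrix affects sensitivity.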